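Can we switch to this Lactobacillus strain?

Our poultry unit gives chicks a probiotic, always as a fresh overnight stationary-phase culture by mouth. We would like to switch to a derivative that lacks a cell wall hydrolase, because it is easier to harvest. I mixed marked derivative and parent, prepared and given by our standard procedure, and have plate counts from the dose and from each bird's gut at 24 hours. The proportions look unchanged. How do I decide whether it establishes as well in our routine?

A hasty answer would reject your counts because they came from overnight cultures, and would cost you another group of birds for a question you have not asked.

That objection has its place. Some cell wall mutants are misshapen during growth and look normal once growth stops. An overnight dose can then hide a large colonization defect, possibly because the cells pass the harshest parts of the gut before dividing. The evidence is limited, but anyone claiming that such a gene is dispensable should compete exponential cultures as well.

Your birds, however, always receive stationary-phase cells, and you tested that very preparation. Any protection it gives the derivative will also be there in routine use. Go ahead with the usual analysis.

1. Work out the derivative/parent ratio in the dose from its plate counts. Do not assume that equal volumes or optical densities gave equal numbers.
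2. For each bird, calculate the competitive index as CI = (derivative/parent recovered) / (derivative/parent given). If you made several mixtures, use the one that bird received.
3. Take log10 of each CI and calculate the mean and its 95% confidence interval. The replicates are birds, so combine duplicate plates first, and allow for pen or batch if there were several.
4. Raise ten to the power of the mean and of each limit to get the geometric mean CI and its interval.
5. Compare the lower limit with the largest loss your unit would accept. If it clears that mark, the data support switching as far as early establishment goes. A wide interval that merely includes one is inconclusive.

Report it as: "With stationary-phase inocula, the derivative had a CI of X at 24 hours; exponential-phase inocula were not tested." That covers the way you actually dose your chicks.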